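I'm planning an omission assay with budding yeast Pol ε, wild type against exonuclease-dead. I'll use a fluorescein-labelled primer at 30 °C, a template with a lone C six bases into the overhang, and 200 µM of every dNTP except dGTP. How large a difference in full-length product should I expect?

I wouldn't promise any, because you're sampling only one of four possible stall bases. Removing a proofreader matters only for the errors it would have removed, and a narrow test can land on one that it misses.

That can happen with human Pol ε at your base and concentration. Wild type passes C about as well as the exonuclease-dead form, usually by putting in A, which perhaps goes unedited. Findings vary between labs, and for yeast this is only a suspicion. If it holds, your lanes will look alike and you'll underestimate proofreading.

Settle it by piloting both enzymes on your C template and on ones with a single A, G or T, dropping the complementary dNTP each time. Start at 200 µM for the rest, with matched polymerase activities and a several-hundredfold DNA excess. If the enzymes separate everywhere but C, use the other three bases for your measurements.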